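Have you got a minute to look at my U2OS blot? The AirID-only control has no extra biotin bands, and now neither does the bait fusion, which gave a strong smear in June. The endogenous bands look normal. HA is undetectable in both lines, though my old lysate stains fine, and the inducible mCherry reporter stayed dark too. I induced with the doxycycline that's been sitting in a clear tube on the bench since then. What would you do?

I'd make fresh doxycycline, because yours has very likely degraded in the light at room temperature. Losing HA in both lines and mCherry points to failed induction, while the old lysate and endogenous bands show that detection works.

Dissolve powder at 1 mg/mL in water, filter it and freeze aliquots in the dark at −20 °C. Induce at your June dose (typically 0.1 to 1 µg/mL) alongside an uninduced well, and check mCherry after 24 hours. If it lights up, add biotin as before and repeat the blot.

If it stays dark, try a colleague's working doxycycline, then thaw an early vial and maintain selection, since the transactivator or cassette may have been silenced. Judge the AirID-only control only once its HA band is back.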